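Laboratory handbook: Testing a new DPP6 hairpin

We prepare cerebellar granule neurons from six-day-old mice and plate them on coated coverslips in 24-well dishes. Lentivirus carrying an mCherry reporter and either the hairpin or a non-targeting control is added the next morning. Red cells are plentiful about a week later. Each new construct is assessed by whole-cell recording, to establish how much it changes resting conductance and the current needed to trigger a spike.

Patching as soon as the cells turn red can make a working hairpin look inactive. The neurons are still changing at days 8–10, and the knockdown effect is much larger once they stabilise.

1. **Book days 14–18 after plating.** This matters most, because same-day controls and capacitance normalisation cannot restore an undeveloped effect. Arrange feeding and spare coverslips, and add preparations if cells run short.
2. **Verify maturity in controls.** Require strong repetitive firing without sodium channel blockers, and steady resting potential and input resistance across days. The window rests on limited evidence, so pilot both groups near days 10, 14 and 18 with any new protocol.
3. **Alternate conditions** to balance daily variation. Measure G = ΔI/ΔV near rest, capacitance, resting potential and threshold current.
4. **Check the phenotype.** Expect depolarisation, higher input resistance, lower threshold current and unchanged capacitance. Good hairpins may tie at a conductance floor.
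5. **Test specificity,** because hairpins can have other targets. The lost current should rectify outwardly and reverse near the potassium equilibrium potential. Resting conductance should lose its sensitivity to pH 6.0, and hairpin-resistant DPP6 should restore it.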